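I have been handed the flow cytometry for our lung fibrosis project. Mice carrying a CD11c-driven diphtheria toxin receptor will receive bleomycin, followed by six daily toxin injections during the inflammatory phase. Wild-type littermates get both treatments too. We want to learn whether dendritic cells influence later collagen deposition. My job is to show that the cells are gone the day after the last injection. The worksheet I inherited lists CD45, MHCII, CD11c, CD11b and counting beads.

I should judge depletion on XCR1+ cDC1s and Mgl2+ cDC2s, and count inflammatory dendritic cells (DCs) separately. With days of dosing in an inflamed lung, CD64+ DCs can overshoot control levels and cancel the conventional losses. The inherited worksheet could then show no fall in either total or CD11b+ DCs despite effective treatment.

That means ordering XCR1, Mgl2, CD64 and CD26 antibodies. I will remove macrophages with a marker combination, because a CD64 dump would take the inflammatory DCs along with them. Using the bleomycin-treated littermates to place gates, I will divide CD11b+ DCs into CD26-low CD64+ cells and CD26-high cDC2s, then read Mgl2 within the latter.

Each population gets an absolute count, a proportion and a depletion value of 1 − (mean count in receptor mice / mean count in littermates). Plasmacytoid DCs and alveolar macrophages should drop too, and that macrophage loss belongs in any interpretation of collagen.

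The offset is known only from fungal allergy. Plotting subset gains and losses beside the totals will tell me whether it happens after bleomycin.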